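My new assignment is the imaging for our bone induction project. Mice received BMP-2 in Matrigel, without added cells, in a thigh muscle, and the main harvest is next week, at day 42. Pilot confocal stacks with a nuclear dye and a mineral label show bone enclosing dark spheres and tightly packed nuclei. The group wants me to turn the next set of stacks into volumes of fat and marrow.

Before measuring any sphere, I must test it for fat with perilipin and a lipid stain. A lipid droplet and a pocket of unresorbed gel both exclude nuclear dye, so adding up dark volumes might give me a fat measurement from tissue that has none.

I will reserve pieces for cryosections at harvest and keep them away from lipid-extracting solvents. Neighboring sections will get perilipin and Oil Red O, with a fat pad carried through the same handling. I will accept spheres outlined by perilipin where lipid staining agrees. If the fat pad stains and the spheres take neither stain, I will record them as non-adipocytic, probably matrix. The evidence for gel mimicry is narrow, and BMP-induced bone can contain real fat, so my own stains must decide.

Packed nuclei could just as well be neutrophils or macrophages. I will look on H&E for the precursors, megakaryocytes and sinusoids seen in normal marrow, and save fresh tissue for flow cytometry of lineage-negative, Sca-1-positive, c-Kit-positive progenitors. Even with those, my label will be "marrow-like."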